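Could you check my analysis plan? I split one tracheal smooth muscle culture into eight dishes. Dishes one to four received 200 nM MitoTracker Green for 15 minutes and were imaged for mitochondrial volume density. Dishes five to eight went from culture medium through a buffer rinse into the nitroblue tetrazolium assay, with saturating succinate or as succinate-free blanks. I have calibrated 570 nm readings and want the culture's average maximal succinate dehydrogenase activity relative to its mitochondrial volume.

Your activity readings come from dishes that never received MitoTracker Green. The dye can lower succinate dehydrogenase activity when cells are stained and subsequently assayed, even after washing. That cannot have happened in dishes five to eight, so go ahead with the ordinary calculation.

1. Measure optical density over each cell, leaving out the nucleus, and fit the linear stretch, which typically lasts about eight minutes.
2. Subtract the mean slope of the blanks.
3. Divide the net change per minute by 26,478 M⁻¹ cm⁻¹ and by the path length in centimetres. If you use optical slice thickness, confirm that optical density scales with it.
4. Deconvolve and threshold the stacks from dishes one to four, and calculate mitochondrial volume over cell volume.
5. Divide the mean formazan production rate by the mean volume density, carrying through the uncertainty in both.

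This ratio of population averages answers your question without any correction or relabelling. State which dye defined the volumes, and describe the result as enzyme capacity under your assay conditions.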